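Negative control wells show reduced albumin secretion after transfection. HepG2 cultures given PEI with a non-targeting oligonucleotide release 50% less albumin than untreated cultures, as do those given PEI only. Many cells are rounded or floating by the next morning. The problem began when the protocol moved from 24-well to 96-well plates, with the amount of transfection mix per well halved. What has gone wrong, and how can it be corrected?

The cells are almost certainly receiving too much PEI. Growth area falls about sixfold between these formats, from 1.9 to 0.32 cm², so halving the mix tripled the dose per unit area. The matching drop with PEI alone and the floating cells indicate that albumin is low because fewer healthy cells remain.

1. Reduce the mix to one sixth of the original 24-well amount, keeping the PEI to oligonucleotide ratio unchanged. Use about 100 µL of medium per well and prepare a master mix to avoid tiny volumes.
2. Check the seeding density, since sparse cultures tolerate PEI poorly. About 15,000 to 25,000 well-dispersed cells is a reasonable start, aiming for 60 to 70% confluence.
3. On one plate, compare one half, one sixth and one twelfth of the original amount, with matching PEI-only and untreated wells. Recovery of albumin and viability at lower doses confirms the diagnosis. Include a positive control oligonucleotide to check delivery.
4. Replace the medium in all wells after four to six hours, pipetting gently against the wall. Fill the outer wells with PBS to limit evaporation.

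Choose a dose that keeps control albumin and viability within about 15% of untreated values. If delivery fails at that dose, try a lipid reagent such as RNAiMAX. Repeat the affected experiments, because normalizing to cell number cannot correct for impaired secretion.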